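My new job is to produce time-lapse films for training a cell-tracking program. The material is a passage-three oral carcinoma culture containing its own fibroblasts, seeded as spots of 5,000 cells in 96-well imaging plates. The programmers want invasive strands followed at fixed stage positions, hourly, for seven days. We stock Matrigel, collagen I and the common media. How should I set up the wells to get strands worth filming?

The films will treat the gel as a stationary background, yet I'm putting a dense cluster of contractile cells inside it. Cells that can grip a fibrous network may haul it towards themselves as well as crawl through it. Fibres supplied to encourage movement can therefore end up dismantling the scene.

My first thought would have been collagen, since Matrigel with ordinary serum medium gives small, non-invasive tumoroids. But collagen probably activates the fibroblasts and gives them something to pull on. In these cultures the gel contracts and fails, typically after five days. My last frames would show strands being dragged about, and the program would learn to call that migration. I can't count on using just a little, because contraction sets in as collagen rises and no safe dose is known.

So I'll leave collagen out and get invasion from the medium. I'll set 30 µL of pure Matrigel at 4 mg/mL per well for two hours, add another 10 µL, and inject the cells in 5 µL before that layer sets. The feed will be complete Endothelial Cell Growth Medium 2 mixed 1:1 with fibroblast-conditioned medium, collected at 80–90% confluence, spun and filtered. Before releasing the films, I'll inspect the gel edges for retraction from day five onward.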